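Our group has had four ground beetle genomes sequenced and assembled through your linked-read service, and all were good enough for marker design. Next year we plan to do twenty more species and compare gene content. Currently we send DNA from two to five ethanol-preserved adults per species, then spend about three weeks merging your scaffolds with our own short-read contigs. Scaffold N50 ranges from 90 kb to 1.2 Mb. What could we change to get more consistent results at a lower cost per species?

The biggest improvement would be to sequence one beetle per species and drop the merging step, and for comparing gene content I'd move to PacBio HiFi. Pooling adults mixes up to ten haplotypes, and ethanol storage gives variable DNA length. Those are the likeliest reasons for your N50 range. If the linked-read scaffolds hold both haplotypes, as Supernova's megabubbles export does, merging can install alleles as separate genes even when your contigs are clean, and pooling probably worsens this. False or lost copies later look like gene family changes, so before reusing your four genomes, check the export style and compare BUSCO duplication in both inputs and the merged result.

1. Collect fresh adults where possible, starve them for a day or two, then flash-freeze them and store at -80 °C. If you must use ethanol, use 95 to 100%, replace it after a day and keep it at -20 °C. Keep a voucher.
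2. Extract from thoracic muscle, avoiding the gut and defensive glands. Aim for at least 1 µg, mostly above 20 kb, and check it before paying for a library. Tiny or degraded specimens can use an amplified low-input library, with some coverage bias.
3. Estimate genome sizes from existing short reads (from one beetle, as pools can inflate estimates) or flow cytometry, then barcode and pool libraries for about 30x each. At 300 to 600 Mb, roughly four to six species fit on a Revio cell, which is where the saving comes from.
4. Assemble with hifiasm, purge leftover haplotypes and screen for contaminants. Aim for contig N50 above 1 Mb and BUSCO above 95% complete, with little duplication. You won't need Hi-C for gene counts.
5. Annotate every species with the same pipeline, ideally with RNA-seq from a second animal, and check apparent losses against the reads.

I'd pilot three species first, including the one that gave 90 kb, and compare quotes with your three weeks of labour counted in. If HiFi still costs too much, multiplexed Nanopore is the next choice given good DNA. Linked reads from a single beetle, without merging, remain reasonable for markers and single-copy genes, but are weak for tandem families such as odorant receptors and P450s. Use just one of the two pseudohap2 files, and purge it if duplicated BUSCOs, half-depth regions or excess length show leftover alleles.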